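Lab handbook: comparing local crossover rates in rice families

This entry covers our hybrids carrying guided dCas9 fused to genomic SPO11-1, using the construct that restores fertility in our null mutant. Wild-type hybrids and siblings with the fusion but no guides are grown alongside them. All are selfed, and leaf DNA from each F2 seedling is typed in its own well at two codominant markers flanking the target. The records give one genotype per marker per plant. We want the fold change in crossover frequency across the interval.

Use the ordinary ratio of recombination frequencies. Subtracting a mixed parental pollen background is necessary when single pollen nuclei are typed, because false calls can be as common as real crossovers and a nucleus cannot be retested. Here each genotype comes from abundant DNA of one plant that can be sampled again, so that correction does not apply.

1. **Match each family to its construct record.** An intronless cDNA fusion would be a reason to expect no stimulation in rice. Ours retains its introns and rescues the null, so it needs no rebuilding.

2. **Call genotypes with the usual controls.** Include both parents, the F1 and a water blank on each plate to locate the clusters and reveal contamination. Repeat ambiguous wells.

3. **Count recombinant chromosomes.** Score one when a plant is homozygous at one marker and heterozygous at the other. Score two when it is homozygous for opposite parents at the two markers. Treat double heterozygotes as nonrecombinant, because two recombinant gametes rarely meet over so short an interval.

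4. **Confirm recombinants from a fresh leaf.** This routine check catches sample swaps and identifies the plants worth keeping.

5. **Calculate each frequency.** Use r = recombinant chromosomes/(2 × plants typed at both markers), since each seedling represents one male and one female meiosis.

6. **Divide directly.** Fold change is r for the guided family divided by r for the wild type. Report the counts and a confidence interval, because rare events give imprecise ratios. Compare with the guide-free family too, to see whether any effect depends on targeting.

7. **Repeat in the next generation.** Choose plants that retain the construct and remain heterozygous across the region. Evidence for stimulation is sparse and other laboratories report mixed outcomes, so check each line and locus before relying on it.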